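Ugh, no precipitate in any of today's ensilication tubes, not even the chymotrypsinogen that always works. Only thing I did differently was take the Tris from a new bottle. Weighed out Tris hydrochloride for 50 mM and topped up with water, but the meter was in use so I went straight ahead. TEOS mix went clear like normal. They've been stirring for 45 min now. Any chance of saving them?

Yes, there's a good chance. Tris hydrochloride alone gives a pH of around 4.5 to 5, where silica condenses very slowly. Your silica should still be in solution, and bringing the pH up ought to start precipitation.

Check one tube with a pH strip, then try the rescue on the chymotrypsinogen. With it stirring, add 1 M Tris base at about 4 µL per mL, then continue in 1 µL per mL steps until you reach pH 7 to 7.5. You can use 0.1 M NaOH at ten times those volumes, added slowly. Expect cloudiness within minutes. If it appears, treat the others, give them your usual stirring time and collect as normal. Don't add more TEOS, since the original dose is still there.

If the pH was already right, or nothing appears 20 to 30 minutes after correcting it, run a new chymotrypsinogen control with freshly hydrolysed TEOS and properly adjusted buffer before committing more protein. If the meter is still busy, 44 mL of 50 mM Tris hydrochloride plus 6 mL of 50 mM Tris base gives about pH 7.2.

Label today's batches as rescued and check activity or folding after release. The acidic spell may have affected sensitive proteins or particle size, so repeat any intended for quantitative comparisons.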